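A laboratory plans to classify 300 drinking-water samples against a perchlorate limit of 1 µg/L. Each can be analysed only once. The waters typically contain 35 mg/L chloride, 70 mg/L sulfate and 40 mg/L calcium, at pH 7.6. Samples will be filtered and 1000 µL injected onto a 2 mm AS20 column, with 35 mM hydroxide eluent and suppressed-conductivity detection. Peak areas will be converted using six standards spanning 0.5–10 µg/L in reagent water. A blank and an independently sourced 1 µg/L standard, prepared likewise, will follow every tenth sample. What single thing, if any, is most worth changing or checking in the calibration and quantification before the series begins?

I need to distinguish results just above and below 1 µg/L, with no reruns. The standards bracket that limit, the blanks should reveal carryover, and the independent standard should catch drift or a bad stock. But all of these are in reagent water, so they validate sample results only if perchlorate gives the same integrated area in the real waters.

Could the column overload? A millilitre contains about 1 µeq of chloride and 1.5 µeq of sulfate, plus perhaps 2 µeq of bicarbonate. I recall the capacity of a 2 mm AS20 being roughly 80 µeq, so gross overload looks unlikely. Calcium could foul the suppressor over time, but the recurring standard should expose the resulting loss of response. The pH is immaterial because perchlorate stays fully ionised, and it has little tendency to stick to ordinary filters.

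Integration worries me more. At the limit I am measuring 1 ng of perchlorate behind 105 µg of chloride and sulfate, on a detector that responds to all three. In reagent water, the large injection focuses cleanly and the peak sits on a nearly flat baseline. In a sample, it may broaden and ride on the tail of the major anions. Using area compensates for modest broadening, but cannot recover peak edges lost in a sloping baseline. Findings differ between labs on whether waters like these really read low. I cannot calculate that bias from the composition, and it may be small, but a 20% loss would turn 1.2 µg/L into a pass while every scheduled control looked perfect.

The risk left untested is therefore a matrix bias at the decision limit. Before starting, I would run replicate 1 µg/L spikes in a synthetic water matching these major ions, including bicarbonate, alongside the unspiked matrix, using the intended integration settings. If recovery agrees with reagent water within the error the classification can tolerate, I would keep the calibration. Otherwise, I would prepare the standards and recurring check in that matrix.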